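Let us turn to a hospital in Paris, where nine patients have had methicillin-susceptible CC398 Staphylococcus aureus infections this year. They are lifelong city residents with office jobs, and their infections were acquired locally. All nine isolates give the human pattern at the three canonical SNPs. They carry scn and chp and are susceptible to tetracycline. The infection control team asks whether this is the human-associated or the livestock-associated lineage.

The standard approach is to read the lineage straight from the three SNPs, and its weakness is that "human" strictly means "outside the classic livestock clade". That matters where another animal lineage circulates. In China, a regional animal-adapted clade gives the human pattern, so there you would need a tree with local animal genomes, backed by missing immune evasion genes and markers such as tet(L).

Now, where did our patients acquire their infections? In Paris. The livestock CC398 prevalent in Europe is the very lineage this assay detects, and nothing in the case points to Chinese farms. The other findings fit as well. Human-associated CC398 generally retains immune evasion genes such as scn and chp, whereas both animal lineages tend to carry tetracycline resistance.

So proceed as you normally would. Check the assay controls, record the three alleles, and report all nine as human-associated CC398, citing the gene results as support. You do not need to assemble a regional animal genome collection to answer this team's question.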